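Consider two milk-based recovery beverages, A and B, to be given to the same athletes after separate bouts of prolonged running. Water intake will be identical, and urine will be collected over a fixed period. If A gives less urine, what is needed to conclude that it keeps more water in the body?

Water drunk can leave in urine or stool. Flavoured milk is partly malabsorbed after prolonged running, sometimes causing diarrhoea, so both routes count. With intake equal and other losses alike, subtracting the two balances gives

A's advantage = urine saved on A − extra stool water on A.

Urine-based retention omits the last term. Therefore, record every movement's consistency and approximate mass throughout collection, counting none as zero. Choose A if its extra stool is small beside the urine saved. If they are similar, leave the ranking unresolved unless you can measure and subtract stool water.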